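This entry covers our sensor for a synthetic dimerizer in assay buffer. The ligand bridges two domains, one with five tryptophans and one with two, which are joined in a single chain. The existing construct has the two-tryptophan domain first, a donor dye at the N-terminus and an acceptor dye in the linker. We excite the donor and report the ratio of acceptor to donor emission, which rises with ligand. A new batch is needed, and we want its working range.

Keep the existing layout and both dyes. Domain order and a second dye are concerns when the signal comes from relief of tryptophan quenching. In that case, you would start with one N-terminal dye followed by the tryptophan-rich domain, because a second dye can add quenching that binding never releases. This sensor reports energy transfer from donor to acceptor (FRET), so it needs both labels, and the tryptophan counts give no reason to rearrange it.

1. Prepare and purify the construct as usual, and confirm that both dyes are present. Chains lacking an acceptor add donor signal and compress the ratio change.
2. Read buffer blanks and single-dye controls, so that you can correct for background, donor bleed-through and direct acceptor excitation.
3. Titrate ligand at a fixed sensor concentration, keeping solvent equal in all wells so that it cannot mimic a response.
4. Fit the corrected ratio against concentration with a four-parameter logistic curve. Check that it reaches a plateau, and take the working range from the rising portion.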